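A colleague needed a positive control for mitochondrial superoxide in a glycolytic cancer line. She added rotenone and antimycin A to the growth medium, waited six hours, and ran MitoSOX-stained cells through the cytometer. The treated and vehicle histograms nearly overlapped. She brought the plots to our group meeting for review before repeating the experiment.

Most people would raise the dose first, but even high doses may do little while these cells have glucose. She should instead rinse twice with warm PBS and repeat the treatment for 4–6 hours in glucose-free medium containing glutamine, cystine, and dialyzed serum. Starvation and inhibitors together can produce a strong signal where either alone leaves it almost unchanged. Not every lab sees this, so she should test both media with and without inhibitors, compare live-cell medians, and shorten the exposure if cells start dying.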